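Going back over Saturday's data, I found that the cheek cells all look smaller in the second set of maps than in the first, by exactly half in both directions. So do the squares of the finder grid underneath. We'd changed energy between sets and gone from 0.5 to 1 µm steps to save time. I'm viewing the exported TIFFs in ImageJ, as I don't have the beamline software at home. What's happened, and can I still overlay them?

Your data are fine, and you can still overlay them. ImageJ draws one pixel per scan point, so doubling the step makes everything half as many pixels across. The grid halving too confirms that the cells haven't shrunk.

Working on copies, open Image > Properties and set the pixel width and height to 0.5 µm for the first set and 1 µm for the second. Enlarge the second by two using Image > Scale, with interpolation set to None. Align on the grid with Image > Transform > Translate, since changing energy can shift the beam, then crop to the same size and use Image > Color > Merge Channels.

Take any measurements from the originals, because enlarging quadruples the summed counts without adding detail.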